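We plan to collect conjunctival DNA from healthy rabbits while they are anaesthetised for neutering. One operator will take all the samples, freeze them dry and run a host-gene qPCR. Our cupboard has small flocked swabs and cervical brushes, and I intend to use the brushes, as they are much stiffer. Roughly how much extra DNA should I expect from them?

Wriggling would be most people's concern with rabbits, but yours will be anaesthetised.

I would question predicting the harvest from a single property of the instrument. Rigidity helps knock cells loose, yet says little about how much surface is touched, how much stays aboard, or how much washes off later. A bulky brush in a narrow eyelid pocket could lose more at those stages than it gains, leaving you with less DNA than the swabs you passed over.

That is what happens to yield in healthy cats, where the soft flocked swab beats the cervical brush about fivefold, or 2.5 cycles. Better fit, retention and release are the probable reasons. For rabbits this is only grounds for suspicion, so I can't promise a number or even a winner.

To find out, use both devices on each rabbit, randomising the eyes and excluding any with inflammation or infection. About 28 animals gives 80% power to detect one cycle if the differences have a standard deviation of 1.8. Extract identically, measure a single-copy gene in duplicate, and subtract swab Ct from brush Ct for each animal. Check normality and apply a paired t-test. With perfect doubling, two raised to the mean difference is your swab-to-brush yield ratio.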